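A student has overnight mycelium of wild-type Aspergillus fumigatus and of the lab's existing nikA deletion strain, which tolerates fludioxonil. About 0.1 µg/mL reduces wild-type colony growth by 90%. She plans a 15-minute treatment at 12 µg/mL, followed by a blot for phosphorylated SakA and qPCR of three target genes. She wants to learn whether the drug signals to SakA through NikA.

Start from what produces the signal. Let x be concentration divided by the wild-type IC90, the dose inhibiting growth by 90%. As a simple approximation, write the rise above vehicle as

W(x) = S(x) + B(x) for wild type, and M(x) = B(x) for the mutant,

where S is input through NikA and B is input that bypasses it.

Resistance concerns growth, so it does not imply B = 0. If B appears only with excess drug, M/W is near zero at low x and rises at high x. Apparent sensor dependence therefore changes with dose.

Her plan gives x = 12/0.1 = 120, where she should expect partial induction in the mutant. To isolate S, she needs the smallest x that clearly activates wild type. She should thus run vehicle, 0.1, 1 and 10 µg/mL in both strains, expecting a flat mutant at the lower two doses, and report dependence over that range.

Subtraction hides baseline shifts, so she should also compare against untreated wild type. Because B is unexplained and its onset poorly mapped, any new medium, culture age or timing needs a fresh titration.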